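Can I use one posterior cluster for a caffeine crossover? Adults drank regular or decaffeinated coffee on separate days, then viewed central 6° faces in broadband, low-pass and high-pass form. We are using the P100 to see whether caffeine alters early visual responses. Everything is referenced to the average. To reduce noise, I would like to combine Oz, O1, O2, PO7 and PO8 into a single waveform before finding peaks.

**Best answer:** That cluster risks cancelling part of your signal. With high-pass faces of this size and position, Oz, O1 and O2 may be negative while PO7 and PO8 are positive. Combining them would flatten that condition's P100 and could shift its timing, by an unknown amount. Leaving out Oz alone would not cure it.

Score PO7 and PO8 separately for all six combinations of drink and image. First, though, inspect six grand averages at your five sites, along with voltage maps near 100 ms, and require a positive-going peak in all six wherever you score. Published results are mixed, so your setup needs this check, and averaging over images can make a reversal invisible.

Depending on the lab, high-pass responses lead or lag, and are stronger or weaker. Allow for any of these with one generous interval: try 60 to 140 ms, moving the end later for everything if needed. Log the voltage and time of each participant's highest local peak, confirm that it arrives before the N170, and mark cases without one. Your within-participant factors are drink, spatial frequency and hemisphere.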